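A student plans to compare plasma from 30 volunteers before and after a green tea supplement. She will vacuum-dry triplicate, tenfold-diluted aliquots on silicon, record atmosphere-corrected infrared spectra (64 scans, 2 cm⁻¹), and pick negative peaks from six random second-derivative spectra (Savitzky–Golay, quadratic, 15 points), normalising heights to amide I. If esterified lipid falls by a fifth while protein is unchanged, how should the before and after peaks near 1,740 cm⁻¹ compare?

Taking a second derivative amplifies point-to-point noise, so a small negative peak can be a product of the processing. For that to affect this comparison, the feature near 1,740 cm⁻¹ would have to be close to the noise level, or of doubtful origin.

It is neither. This is the ester carbonyl stretch of triglycerides, cholesteryl esters and phospholipids, which together are present in plasma at several grams per litre and give a clear band in dried films. Averaging 64 scans cuts random noise about eightfold relative to one scan. The 15-point window, spanning roughly 7–14 cm⁻¹ depending on point spacing, smooths it further while preserving a band roughly 20–30 cm⁻¹ wide. Atmospheric correction deals with the sharp water vapour lines in this region, and random noise would not recur at the same position across six spectra and their replicates. The peak can be trusted.

Differentiation and Savitzky–Golay smoothing are linear operations, so for a band of unchanged shape, the depth of the negative peak is proportional to the amount of absorber. Dividing by amide I corrects for differences in the amount of film sampled, and because protein is unchanged, it introduces no shift of its own.

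Both sets of spectra should therefore show a negative peak at essentially the same position, with the normalised peak about 20% shallower after supplementation, giving an after-to-before ratio of about 0.8.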